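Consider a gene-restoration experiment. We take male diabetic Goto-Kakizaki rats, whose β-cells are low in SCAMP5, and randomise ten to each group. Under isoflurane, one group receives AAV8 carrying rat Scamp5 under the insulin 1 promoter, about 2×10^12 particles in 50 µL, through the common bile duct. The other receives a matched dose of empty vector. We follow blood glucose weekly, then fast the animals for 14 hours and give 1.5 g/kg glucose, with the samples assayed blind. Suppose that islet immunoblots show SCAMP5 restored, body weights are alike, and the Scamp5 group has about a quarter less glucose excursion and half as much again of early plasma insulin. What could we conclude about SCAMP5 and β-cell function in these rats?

We could conclude that restoring SCAMP5 improves glucose-stimulated insulin release and glucose tolerance in these rats, so its shortage probably contributes to their β-cell defect. Randomisation, blinded assays and the matched empty vector tie the difference to Scamp5, and similar weights argue against an effect of leanness. Might the vector be acting outside the islets? AAV8 can reach liver and exocrine pancreas, but the insulin 1 promoter should leave little expression there. Moreover, if other tissues were simply clearing glucose better, we would expect unchanged or lower insulin. We instead see 50% more early insulin despite a smaller glucose rise, which is the signature of more responsive β-cells.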